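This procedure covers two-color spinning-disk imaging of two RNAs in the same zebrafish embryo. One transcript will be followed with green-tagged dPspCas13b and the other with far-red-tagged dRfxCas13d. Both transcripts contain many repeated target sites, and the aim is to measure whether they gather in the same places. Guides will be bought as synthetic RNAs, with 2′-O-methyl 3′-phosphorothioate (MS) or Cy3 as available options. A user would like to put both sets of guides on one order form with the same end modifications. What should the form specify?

1. Mark the spacer and direct repeat on every guide before choosing modifications. The spacer is at the 5′ end for PspCas13b and at the 3′ end for RfxCas13d. A single instruction for both sets would modify the repeat in one of them.

2. For dPspCas13b, request Cy3, MS or both at the 5′ end. All three give better signal-to-noise than an unmodified transcribed guide. Keep Cy3 off the 3′ repeat, where it can abolish labeling, conceivably by changing the guide structure that the protein recognizes. A good spacer would then look useless.

3. For dRfxCas13d, request MS at the 3′ end and leave the repeat native. This design can label RNA that unmodified transcribed guides miss.

4. Pilot any dye on an RfxCas13d guide, since this ortholog may not respond to dyes as dPspCas13b does. Use one spacer and equal doses to compare a spacer-end dye, your usual design and an unmodified guide. Treat the spacer-end version with a native repeat as the first candidate.

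5. Order several spacers per transcript and try each protein separately at first. Efficiency depends on the spacer, and repeated target sites do not ensure a signal.

6. Dose each protein on its own terms, injecting at the one-cell stage. For dPspCas13b, use about 1 nL of 5.6 µM protein (0.9 ng) with 8.4 µM guide. Use about 7 ng of dRfxCas13d per embryo, as it needs more protein.

7. Compare signal-to-noise in each protein's channel and confirm the spots by single-molecule FISH. Cy3 guides create nonspecific cytoplasmic spots, so Cy3 alone cannot identify either transcript.

8. Combine the best confirmed guide for each RNA. For this experiment the proteins already supply both colors, so enter two separate specifications on the form: 5′ MS for PspCas13b and 3′ MS for RfxCas13d.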